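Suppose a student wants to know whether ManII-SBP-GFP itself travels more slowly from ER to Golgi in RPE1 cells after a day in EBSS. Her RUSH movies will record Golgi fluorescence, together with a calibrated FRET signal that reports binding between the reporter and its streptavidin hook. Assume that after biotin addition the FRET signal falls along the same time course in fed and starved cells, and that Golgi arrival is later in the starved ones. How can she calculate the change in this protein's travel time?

She can subtract the fed arrival time from the starved one, as usual. The reason follows from what each molecule does after biotin is added.

First, it waits for biotin to enter the cell and free it from the hook. Call the mean wait R. It then leaves the ER and reaches the Golgi, taking a further mean time X. Mean arrival time is the sum:

T = R + X.

Writing this for both conditions and subtracting gives:

T(starved) − T(fed) = [R(starved) − R(fed)] + [X(starved) − X(fed)].

Ordinarily the first bracket is unknown. That matters after a day in EBSS, when this reporter stays delayed in RPE1 cells although SLF-released ss-DsRed and endogenous ERGIC-53 have recovered. Arrival times alone leave both slower release and slower ManII transport possible, and they cannot support a claim about export in general.

Here, however, the FRET signal measures unhooking, and its time course is the same in both conditions. The first bracket is zero, leaving:

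X(starved) − X(fed) = T(starved) − T(fed).

Her question also concerns only the protein she is watching, so she does not need other cargoes to behave like it. The calculation has four steps.

1. Correct each cell's Golgi trace for background and bleaching, and set the moment of biotin addition to zero.

2. Scale the trace from zero at baseline to one at its plateau, giving the fraction arrived, F(t).

3. Take the area under 1 − F(t) up to the plateau. For a reporter that stays in the Golgi, this is the mean arrival time.

4. Average within each independent experiment, subtract fed from starved, and calculate a confidence interval across experiments.

RUSH alone is enough for this claim. She should report the difference as the increase in ER-to-Golgi travel time of ManII-SBP-GFP and show the matching release curves beside it.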